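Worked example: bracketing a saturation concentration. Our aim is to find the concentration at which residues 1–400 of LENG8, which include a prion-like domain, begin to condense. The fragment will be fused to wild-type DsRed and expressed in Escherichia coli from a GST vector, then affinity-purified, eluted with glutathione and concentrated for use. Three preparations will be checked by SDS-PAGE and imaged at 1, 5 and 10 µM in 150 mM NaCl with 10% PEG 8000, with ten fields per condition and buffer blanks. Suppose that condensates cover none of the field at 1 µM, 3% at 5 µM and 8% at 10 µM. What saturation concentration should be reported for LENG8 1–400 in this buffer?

I first need to work out which molecule is on the slide. Glutathione elution releases the intact GST fusion, and no cleavage is described, so I am looking at LENG8 1–400 attached to both GST and wild-type DsRed.

Could the fluorescent tag be driving condensation? With a monomeric tag I might expect a modest shift, but wild-type DsRed is an obligate tetramer with a tendency to aggregate. It holds four prion-like domains together, and that increase in valency can lower a saturation concentration substantially, plausibly by an order of magnitude or more as a rough estimate. The bracket is only fivefold wide, so this is large enough to change the answer.

The retained GST compounds the problem because it dimerises. A chain carrying both a dimerising and a tetramerising module can link into larger networks, and both interactions are well established at micromolar concentrations. In 10% PEG, the tags might produce condensates or aggregates with little help from LENG8. SDS-PAGE of boiled samples would hide these assemblies, buffer blanks contain no tags, and all three preparations would share the same bias.

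The images place the onset of visible assemblies between 1 and 5 µM. I would not extrapolate a sharper value from 3% and 8% coverage, since area depends on settling and wetting as well as the amount of dense phase.

I would therefore report no saturation concentration for LENG8 1–400 itself, only an apparent threshold of 1–5 µM for the GST- and DsRed-tagged fusion in this buffer. The free fragment probably needs a higher concentration and may not condense at 10 µM. To find out, I would remove GST, omit DsRed, and titrate the fragment with a trace of dye-labelled protein, measuring the concentration left in the supernatant after pelleting the condensates. A GST–DsRed control would show what the tags do alone.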